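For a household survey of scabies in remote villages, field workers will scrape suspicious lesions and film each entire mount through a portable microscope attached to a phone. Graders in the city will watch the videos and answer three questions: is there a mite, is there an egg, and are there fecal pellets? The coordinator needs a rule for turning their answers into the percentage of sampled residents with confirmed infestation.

Confirmation requires three successive events, so its probability is a product, with each term conditional on those before it:

P(confirmed) = P(evidence collected) × P(filmed clearly) × P(accepted by the grader).

Filming the entire mount improves only the middle term. The last depends on whether the questions cover what was collected. Whatever the microscope, scraping yields dismembered mites and shells opened by hatching. If a share s of videos with evidence shows these alone and graders ignore them, the last term cannot exceed 1 − s.

Removing that ceiling takes two more questions, each with example images. Is there part of a mite, such as mouthparts, a leg or a body piece bearing bristles or spines? Is there part of an eggshell, such as joined halves, a single half, a sliver or a scrap? Send slivers and scraps to another grader, since artefacts look similar.

Divide residents with any accepted finding by residents sampled, and give the three-question percentage alongside. One minus the ratio of the smaller percentage to the larger estimates s. Measure it this way, because its size with phone optics is uncertain. Residents without findings may still be infested.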